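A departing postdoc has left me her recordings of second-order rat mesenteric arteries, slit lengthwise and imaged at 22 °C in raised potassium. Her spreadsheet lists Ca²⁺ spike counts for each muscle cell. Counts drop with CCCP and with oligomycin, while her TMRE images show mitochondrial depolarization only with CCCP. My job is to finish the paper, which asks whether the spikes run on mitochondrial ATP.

Her TMRE images rule out shared depolarization, but that doesn't leave ATP as the only candidate. Polarized mitochondria with an idle synthase tend to make more reactive oxygen species (ROS), and those can curb spiking. Possibly most of her oligomycin effect arose that way.

No reanalysis of the spreadsheet can settle this, so I need fresh arteries. Half will receive the mitochondrial antioxidant MitoTEMPO at 10 µM. Within each half, I'll apply vehicle, 1 µM CCCP, or 1 µM oligomycin for 20 minutes. Taking rats as independent replicates, I'll compute 1 − after/before and compare the halves for each drug by Welch's test. I'll also image total ROS, because relying on a superoxide indicator could hide the change.

A smaller oligomycin effect beside an undiminished CCCP effect would tell me that oxidants contribute to the former, with depolarization the likely cause of the latter. If spikes stay suppressed, I'll confirm that ROS were contained and measure ATP before naming it. The literature is divided, so the paper should claim only the recovery that I actually observe.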